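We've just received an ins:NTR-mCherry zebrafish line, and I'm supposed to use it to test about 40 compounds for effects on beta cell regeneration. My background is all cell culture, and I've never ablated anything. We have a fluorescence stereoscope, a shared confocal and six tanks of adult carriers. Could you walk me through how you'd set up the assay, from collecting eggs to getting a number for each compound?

I'd ablate with metronidazole from 3 to 4 days post fertilisation (dpf), apply compounds until 6 dpf, and count beta cells. Nitroreductase makes metronidazole toxic only in cells expressing it.

Pair carriers with wild types overnight, pull the dividers in the morning, and raise the eggs in E3 at 28.5°C. At 3 dpf, select larvae with similarly bright red islets. Treat for 24 hours under foil with fresh 10 mM metronidazole in E3 with 0.2% DMSO, then wash three times.

Use 12-well plates with ten larvae in 2 ml, starting compounds at 10 µM and lowering any that cause oedema or death. Every run needs unablated, ablated vehicle and positive controls (try NECA at 10 to 100 µM). Ten compounds per run is manageable, rotating tanks weekly.

Fix overnight in cold 4% paraformaldehyde, stain with DAPI, and count blind from confocal stacks. Count only red cells with intact nuclei, because debris stays fluorescent. Report fold change over same-day vehicle, and repeat hits across doses in three clutches. If confocal time is scarce, shortlist by stereoscope first.

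Run the controls alone before screening, fixing some at washout. Expect roughly 30 cells unablated and almost none just after ablation. If more than a few survive, extend treatment, or you'll mistake survival for regeneration. If the islet clears but vehicle counts rebound within a day, immature cells may be escaping by switching on the transgene after washout. In that case, test whether a later start lowers the background.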